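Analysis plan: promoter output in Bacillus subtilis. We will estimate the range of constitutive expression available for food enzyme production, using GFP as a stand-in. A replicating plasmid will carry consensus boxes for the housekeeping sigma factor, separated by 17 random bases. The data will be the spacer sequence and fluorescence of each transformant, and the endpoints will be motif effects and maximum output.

We will first compare positional motif frequencies with chance and with two parallel libraries, one promoterless and one with 15 bp spacers. Colony yields will also be compared, using matched DNA and competent cells. In E. coli, with mVenus on p15A, near-optimal libraries are skewed in bright and dim clones alike, which comparisons by brightness miss. Bacillus needs its own check, and we won't rely on weakened translation. If the libraries match, analysis will proceed normally. If only the near-optimal library is skewed, we will treat it as selected and report its maximum as a lower bound.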